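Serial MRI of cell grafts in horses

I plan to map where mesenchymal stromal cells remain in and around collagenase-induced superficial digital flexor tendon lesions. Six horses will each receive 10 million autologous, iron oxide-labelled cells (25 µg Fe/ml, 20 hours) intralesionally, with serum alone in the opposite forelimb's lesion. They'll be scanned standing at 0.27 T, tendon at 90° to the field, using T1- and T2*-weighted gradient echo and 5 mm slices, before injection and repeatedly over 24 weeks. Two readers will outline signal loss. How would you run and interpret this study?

Add T1-weighted scans with the tendon at about 55° to the field at every session, including baseline. At 90° alone, you can follow label within the bright lesion and surrounding soft tissue, but you will miss it in adjacent intact tendon.

Iron is detected by the signal it removes, and healthy tendon is already nearly black at 90° because its ordered collagen makes the signal decay very quickly. Neither a second reader nor the serum-treated limb can recover that missing contrast. The lesion also darkens as it heals, so persistent label could appear to vanish over 24 weeks. Near 55°, the magic angle effect brightens tendon enough for iron to stand out.

Check that you can reproduce this position in standing horses, and keep the T2*-weighted scans for sensitivity. Have blinded readers compare matched slices with baseline and the opposite limb, which helps account for haemorrhage and needle tracks. Report the distribution of retained iron, since voids overstate graft size and can persist in macrophages after the cells die.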